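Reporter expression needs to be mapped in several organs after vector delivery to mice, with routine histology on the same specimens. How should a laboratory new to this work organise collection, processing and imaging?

Split each organ at necropsy, with one part for frozen sections and native reporter fluorescence, and the other for paraffin histology. Pilot the workflow on one or two dosed mice and an uninjected control, which shows each organ's autofluorescence.

Perfuse with PBS followed by 4% paraformaldehyde, and cut slices 3 to 4 mm thick from consistent sites. If you need vector copy numbers or RNA, snap-freeze samples before introducing fixative. Label cassettes beforehand and collect gut and pancreas early.

For fluorescence, post-fix for 4 to 24 hours at 4 °C, sink in 30% sucrose, embed in OCT and cut at 10 µm. Protect from light and mount with DAPI. Avoid unfixed cryosections, because soluble reporters leak out. For histology, fix in neutral buffered formalin for about 24 hours, process to paraffin and cut at 4 µm for H&E.

Scan whole sections, keeping settings constant within each organ and checking them against the control. Confirm weak signals with an anti-reporter antibody in far-red, especially in liver and kidney.

If you lack a cryostat or need expression matched closely to pathology, embed everything in paraffin and stain adjacent sections for the reporter using DAB. Strongly expressed TagGFP2 or mScarlet can stay directly visible in paraffin sections, so first try one dewaxed, rehydrated and mounted with DAPI, without retrieval. Survival varies with reporter, tissue and lab, and dim cells may be missed, so check each organ against a stained neighbour during the pilot. For luciferase, image freshly excised organs with luciferin before fixation.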